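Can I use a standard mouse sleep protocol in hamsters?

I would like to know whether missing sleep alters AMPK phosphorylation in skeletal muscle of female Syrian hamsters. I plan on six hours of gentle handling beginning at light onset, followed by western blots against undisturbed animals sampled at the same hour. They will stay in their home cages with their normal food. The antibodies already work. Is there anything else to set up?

Set up a balance for weighing both food and animals. AMPK senses energy status, so your blot could reflect a fuel shortage as easily as missed sleep. In young male mice, this schedule can cost roughly 5% of body weight even with unlimited food. Reports are mixed, and you will have to check whether hamsters behave similarly.

Record what both groups really eat, accounting for crumbs, hoards and cheek pouches. Take sampling-hour weights on two preceding days, with pouches empty, and compare each animal's final weight with her own average.

Where deprived animals eat more, cap them at control intake or withhold food all round. A bigger appetite does not prove that their needs were met.

Where they lose weight, pair-feeding falls short, because being awake costs more energy. Add a third group left undisturbed with only water for the same interval. Pilot that restriction to give a similar loss, confirm that hunger doesn't keep them up, and sample without refeeding. You could also supplement deprived animals and sleeping controls, verifying that weight holds.

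Trust an AMPK change most if it differs from both fed and fasted sleepers and persists with supplementation. Handling stress may still contribute, so measure glucocorticoids.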